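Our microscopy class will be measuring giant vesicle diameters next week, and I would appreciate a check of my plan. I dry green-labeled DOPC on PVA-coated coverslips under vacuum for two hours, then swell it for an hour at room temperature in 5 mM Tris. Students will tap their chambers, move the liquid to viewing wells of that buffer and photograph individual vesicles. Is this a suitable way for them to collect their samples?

Yes, have them tap as planned. The choice depends on the salt present during swelling. In PBS or other buffers with roughly 150 mM NaCl, DOPC forms a crowded layer of attached hemispheres, which tapping strips off in clusters. Those preparations need a low lipid load and release by careful pipetting. Your 5 mM Tris is far below that salt level, so you can expect closed, separate spheres that come away individually.

For the class, keep your drying and swelling conditions. Toward the end of the hour, ask students to coat their viewing wells for five minutes with beta-casein at 3 mg/ml, since bare glass can burst vesicles. They should then give the growth chamber a few light taps and move the suspension with a tip whose end has been cut off.

Have them take their measurements in the viewing well, focusing on the widest part of each vesicle. Diameters of roughly 10–100 µm are reasonable. Anyone who finds mostly small vesicles, or tubules inside them, should handle the next sample more delicately.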